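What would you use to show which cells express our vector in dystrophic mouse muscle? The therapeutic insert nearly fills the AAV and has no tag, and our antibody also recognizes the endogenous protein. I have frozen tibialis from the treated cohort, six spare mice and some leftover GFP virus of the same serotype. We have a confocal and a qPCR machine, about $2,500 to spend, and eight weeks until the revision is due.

I'd use RNAscope on the frozen tibialis, since it shows the therapeutic transcript in the animals you treated. Target something unique to the vector, such as a codon-optimized coding sequence or transcribed UTR. Standard probes need roughly 300 unique bases, while BaseScope handles shorter stretches. A probe and small kit may take most of your budget, so get a quote today and ask a core about sharing reagents.

- Cut 10 µm sections, fix in cold 4% PFA, and add laminin and DAPI to assign signal to fibers or interstitial cells. Optimize protease first, because it can damage the laminin epitope.
- Include untreated dystrophic muscle from your spare mice, plus positive and negative control probes.
- Run an RNase-treated section, because probes can also detect vector DNA, particularly in nuclei.
- Report the percentage of positive fibers across whole sections, supported by vector-specific RT-qPCR with DNase and no-RT controls.

If your model lacks the endogenous protein, your antibody may suffice, with untreated muscle establishing the revertant fiber background.

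Keep the GFP virus as a fallback. It shows capsid tropism, but even with promoter, dose and route matched in dystrophic mice, its pattern may differ from your vector's, because a therapeutic cargo can change the state or survival of the cells it enters. Injecting three or four spare mice this week would allow a four-week harvest before the deadline, but present it only as supporting evidence.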